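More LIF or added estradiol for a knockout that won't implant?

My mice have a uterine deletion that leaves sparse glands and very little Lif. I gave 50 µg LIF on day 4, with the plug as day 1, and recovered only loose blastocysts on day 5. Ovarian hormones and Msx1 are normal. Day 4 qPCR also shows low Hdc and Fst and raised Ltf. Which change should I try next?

Injecting on day 4 mimics the natural pulse, but assumes that progesterone has already prepared the uterus. Your Hdc, Fst and Ltf suggest it hasn't, and neither more LIF nor estradiol supplies that preparation. The window may simply open later.

Repeat the qPCR, adding Ihh, on day 5 mutants. If they now resemble day 4 controls, move the same 50 µg intraperitoneal dose to 09:00 on day 5. Score blue bands and COX2 on day 6 beside vehicle-treated mutants, which sometimes implant without help. A one-day lag is documented for only one line, and if your targets stay low, postponing probably won't work.

Attachment can return while decidualization stays weak, so check Bmp2 and Wnt4 in day 7 rescued sites against day 6 controls. To see whether more priming closes any gap, put both genotypes into diapause. Remove the ovaries on the morning of day 4, and inject 2 mg progesterone subcutaneously each day from day 5 through collection. Reactivate on day 9 with 25 ng subcutaneous estradiol plus 50 µg LIF. Examine attachment on day 10 and decidua on days 11 and 13.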